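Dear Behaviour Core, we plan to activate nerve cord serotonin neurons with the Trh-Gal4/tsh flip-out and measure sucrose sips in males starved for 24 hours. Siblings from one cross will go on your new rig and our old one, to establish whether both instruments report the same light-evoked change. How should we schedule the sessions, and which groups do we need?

You are selecting cells by a marker rule, and such rules can admit unintended members whose properties get assigned to the intended ones. A standard Listeria typing PCR, for instance, overcounts one serotype because some strains of others give identical bands.

Your flip-out likewise includes a few brain neurons, in the lateral subesophageal and posterior lateral protocerebral clusters, and the former appear by position to be sugar-responsive. Longer sips therefore belong to those cells and the cord jointly. That only misleads someone asking where the effect arises, however. You are comparing instruments, and siblings bring the same cells to both.

Go ahead without extra anatomy or drivers. Randomise siblings between rigs, run them at the same hours, and match light intensity. Give each rig the usual unlit siblings and illuminated genetic controls, then compare the changes in sip duration, with confidence intervals.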